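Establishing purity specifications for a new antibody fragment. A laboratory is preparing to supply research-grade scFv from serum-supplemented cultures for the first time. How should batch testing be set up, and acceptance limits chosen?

Set provisional limits from the intended use, then refine them after five to ten batches. Reasonable starting tests for every batch are:

- Purity should be at least 90% by reducing and nonreducing SDS-PAGE, or 95% for labelling, with albumin checked specifically.
- Monomer should be at least 90% by analytical size exclusion.
- Binding EC50 should fall within twofold of a reference batch.
- Concentration by A280 should be within 10% of the stated value.
- Endotoxin should be below 1 EU/mg for sensitive cell or animal work.

Confirm identity by intact mass, and measure bovine IgG, host cell protein and leached ligand on early batches and after process changes. Even Protein L eluates can contain bovine IgG and kappa chains, particularly with adult serum. If IgG is high by ELISA, add a Protein G step and keep the flowthrough. Freeze reference aliquots at −80°C, test freeze-thaw stability, and report measured results on each certificate.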